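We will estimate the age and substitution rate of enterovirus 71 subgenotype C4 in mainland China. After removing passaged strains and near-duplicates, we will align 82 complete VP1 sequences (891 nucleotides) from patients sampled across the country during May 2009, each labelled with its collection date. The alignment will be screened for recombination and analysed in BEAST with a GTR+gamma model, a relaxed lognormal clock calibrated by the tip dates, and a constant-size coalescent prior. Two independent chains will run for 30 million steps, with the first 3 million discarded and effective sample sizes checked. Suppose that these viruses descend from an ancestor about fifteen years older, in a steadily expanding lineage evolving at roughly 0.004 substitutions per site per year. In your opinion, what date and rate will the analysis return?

Let's start with how much evolution our calibration can see. At 0.004 substitutions per site per year across 891 sites, a lineage gains about 3.6 changes a year, or 0.3 during May. Over fifteen years, each tip has accumulated roughly 53 changes from the root, with a Poisson scatter of about seven. So we are looking for a trend of a third of a substitution against noise over twenty times larger. Having 82 sequences cannot rescue that, especially as they share much of their history.

Now suppose we get a wrong date with clean recombination screens, agreeing chains and good effective sample sizes. Working backwards, the step those checks miss is the separation of rate from time. The sequences fix their product, about 0.06 substitutions per site, but fifteen years at 0.004 fits essentially as well as one year at 0.06. Two chains can agree because both are sampling the same priors along that ridge. With one month of dates, this problem is close to certain.

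We might also worry about fitting a constant population to an expanding lineage. With good calibration, that would probably shift the date modestly. Here the tree and population-size priors can help set the whole timescale, but switching to exponential growth would not supply the missing information.

So we should not expect a reliable recovery of 1994 and 0.004. We will get prior-driven estimates, probably with very wide intervals and possibly poor mixing. If they look precise, the likelier error is a rate that is too fast and an ancestor that is too recent, although the numbers depend on the priors. Shuffling the dates should give much the same result. We should add dated C4 sequences spanning a decade or more, confirm temporal signal and allow population growth. Failing that, we can impose an external rate prior and report the age as conditional on it.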